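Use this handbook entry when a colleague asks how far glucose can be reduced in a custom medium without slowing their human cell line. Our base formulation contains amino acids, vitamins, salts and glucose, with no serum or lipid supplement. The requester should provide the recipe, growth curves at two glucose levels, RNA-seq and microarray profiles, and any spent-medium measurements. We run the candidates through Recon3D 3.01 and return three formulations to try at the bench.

Steps 2 and 3 matter most, because without them every candidate gives zero growth.

1. Shut all sinks and demands, allow uptake only of ingredients and oxygen, and leave secretion alone. The default triglyceride sink otherwise provides carbon and energy that can flatter a low-glucose recipe.

2. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The model cannot otherwise turn real fatty acids into the generic chains its phospholipids require. Replace the assumed equal shares with measured ones if available, keeping CoA balanced.

3. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA, because the other two placeholders also lack a source.

4. Maximise a temporary demand for each donor, then remove it. One blocked donor stops the whole pool. Check the octadecadienoyl isomer carefully, as humans cannot synthesise linoleate.

5. Confirm production of phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass. Then verify that no ATP or carbon appears with all uptake blocked, since placeholders can conceal imbalances.

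6. Apply measured uptake rates where possible. Limits based on concentration divided by culture time can overstate the cost of cutting glucose. If rates are unavailable, add steps 7 to 9.

7. Replace each expression zero with (gene's array intensity ÷ array median) × RNA-seq median, and assign unmatched genes the highest observed value. A single zero can prevent growth.

8. Score reactions by summing isoenzymes, which substitute for each other, and taking the minimum across subunits, which are all needed. Cap each allowed direction at α × score, skipping reactions without genes.

9. Reduce α from a nonlimiting value until the growth pattern matches the curves. This is a fit, so test it at another glucose level.

10. Return the three leanest recipes that preserve predicted growth. Bench confirmation is necessary because experimental support is thin and comes from serum-grown cells. Do not report lipid fluxes as validated.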